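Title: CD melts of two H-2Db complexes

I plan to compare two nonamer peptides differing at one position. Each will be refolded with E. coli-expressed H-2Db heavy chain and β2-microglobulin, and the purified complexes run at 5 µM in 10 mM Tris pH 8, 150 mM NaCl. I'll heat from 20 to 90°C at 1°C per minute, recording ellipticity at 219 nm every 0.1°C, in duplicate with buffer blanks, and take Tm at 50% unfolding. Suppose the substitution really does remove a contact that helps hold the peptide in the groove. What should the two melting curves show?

Let's sketch what is melting. The textbook midpoint analysis assumes one domain unfolding reversibly, whereas we have heavy chain, β2-microglobulin and peptide, which usually come apart irreversibly. Our Tm is therefore an apparent value. But the property we need is present: the class I heavy chain depends strongly on bound peptide for stability. At matched concentration and heating rate, weaker binding should mean earlier unfolding.

Could β2-microglobulin hide that? Once released, it melts at roughly 60–65°C regardless of peptide, so it may add a shoulder. However, the much larger heavy chain, with its groove helices, supplies most of the change at 219 nm. Our sample is roughly 0.2 mg/mL, enough for a good signal in a 1 mm cell.

Tris also drifts, dropping roughly 0.8 pH units by 50°C. That leaves us near neutrality, with both complexes following the same path, so it is very unlikely to reverse their order.

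We should see similar starting ellipticity, followed by a sigmoidal loss of negative signal, with the substituted complex's main transition shifted to lower temperature. A rough expectation is several degrees, reaching ten or more if a major anchor contact is lost. Any separate β2-microglobulin transition should stay about where it was, and if it resolves, we take the midpoint of the first transition. We can report the drop in apparent Tm as reduced thermal stability of the complex, as expected from losing that contact.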